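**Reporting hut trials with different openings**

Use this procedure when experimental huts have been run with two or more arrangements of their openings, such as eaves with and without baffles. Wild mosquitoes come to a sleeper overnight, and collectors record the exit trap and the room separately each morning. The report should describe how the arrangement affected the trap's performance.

1. Compare absolute trap, room and total catches per hut-night first, using ratios with confidence intervals. A falling room count alone can add around twenty points to the trap's share.
2. Suggest diversion only when trap catches increase and totals hold or grow, because redirected mosquitoes should appear as extra captures.
3. Where room catches decline without a trap increase, write "fewer found indoors, with no demonstrated capture gain". Call restricted entry possible, since nobody counted arrivals.
4. Repeat this check at every site, because the evidence is sparse and laboratories' findings conflict.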